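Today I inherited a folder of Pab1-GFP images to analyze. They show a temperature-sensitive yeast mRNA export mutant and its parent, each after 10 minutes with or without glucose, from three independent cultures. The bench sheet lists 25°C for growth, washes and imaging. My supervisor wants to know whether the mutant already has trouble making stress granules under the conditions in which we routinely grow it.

With an allele like this, I first want to know how much heat the cells received. A long inactivation step, such as 60 minutes at 37°C, can dampen starvation granules whatever the genotype. Had that been done, I would want fresh samples with a much briefer shift.

But the sheet says 25°C from start to finish, and that suits the question, which concerns ordinary growth conditions. Heating cannot explain any difference in these pictures. I can use the normal analysis.

I'll have someone scramble the filenames, fix my definition of a focus, and classify 100 or more cells per sample. For each culture I'll take the starved percentage with foci and deduct its fed counterpart. Then I'll compare the three mutant values with the three parental ones, treating cultures as the replicates.

If the mutant is reliably lower, I'll report reduced granule formation at its permissive temperature. If the strains look alike, I'll report no detectable defect at 25°C, where the protein may well retain enough function. Either outcome addresses what I was asked.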